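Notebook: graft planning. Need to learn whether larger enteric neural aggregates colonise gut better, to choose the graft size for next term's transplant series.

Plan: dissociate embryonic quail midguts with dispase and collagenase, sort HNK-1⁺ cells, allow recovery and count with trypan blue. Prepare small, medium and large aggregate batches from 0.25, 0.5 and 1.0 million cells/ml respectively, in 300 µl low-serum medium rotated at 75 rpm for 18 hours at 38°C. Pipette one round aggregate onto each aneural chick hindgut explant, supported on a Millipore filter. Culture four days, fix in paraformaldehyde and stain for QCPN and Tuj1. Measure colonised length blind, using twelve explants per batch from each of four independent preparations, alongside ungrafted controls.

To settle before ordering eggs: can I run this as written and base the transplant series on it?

Picture the stained hindgut on day four. QCPN marks quail nuclei and Tuj1 marks neurons and their fibres, so residual chick neurons or long axons should not be mistaken for migrating donor cells. Ungrafted explants also check that the host is aneural. Sorting and viability counts make grossly different starting material unlikely, particularly as each preparation supplies all three batches.

Now we trace colonised length back to what we actually varied. We set cell concentration, giving 75,000, 150,000 or 300,000 cells per vessel, and then transfer one aggregate. If all the cells gathered into a single ball, size would follow concentration. In rotating culture, however, many aggregates can form, and their size depends heavily on adhesion and shear. With speed and time fixed, extra cells may mainly produce more aggregates of similar size. Picking a nicely rounded one could narrow the differences further, and no step measures it. Even a fourfold increase in volume gives only about a 1.6-fold increase in diameter, so overlap could go unnoticed. Equal colonisation would then suggest that size does not matter, when we had barely varied it.

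We should also imagine that sizes do differ but the cells invade no better. A larger graft still covers more gut and may flatten further, giving a longer QCPN-positive stretch. That contribution would be minor if cells travel millimetres, but it could account for a modest difference between groups. Cells reaching the end of the explant could conceal a difference, although we would see that directly in the stains.

I would run this with two changes. First, photograph and measure each aggregate before grafting, confirming in the first preparation that the batches differ and selecting by diameter if they overlap. Second, measure colonisation from the graft's recorded starting edge to the furthest quail nuclei within the gut. I cannot say that concentration will fail to control size, but I am fairly sure that assuming it works risks misdirecting the transplant series.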